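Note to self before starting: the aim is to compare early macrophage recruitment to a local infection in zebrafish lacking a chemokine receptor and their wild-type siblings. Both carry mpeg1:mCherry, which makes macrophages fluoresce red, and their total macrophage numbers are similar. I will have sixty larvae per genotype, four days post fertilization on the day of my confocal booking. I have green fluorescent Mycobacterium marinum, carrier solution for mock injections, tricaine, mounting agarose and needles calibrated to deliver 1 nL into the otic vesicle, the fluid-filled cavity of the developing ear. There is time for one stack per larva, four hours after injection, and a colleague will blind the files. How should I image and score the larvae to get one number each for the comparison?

The tempting number is total red fluorescence around the ear, since it is quick and avoids separating touching cells. That assumes brightness per macrophage is comparable. From what I know of this system, though, mpeg1 expression can fall during Mycobacterium marinum infection. Stable mCherry should blunt that at four hours, so I doubt cells will vanish, but brightness also varies with cell size and transgene expression. Counting cells avoids most of this.

Should you count only red cells containing green bacteria? That mixes arrival with phagocytosis and cannot be applied to mocks, so no. Dividing by whole-body macrophage number adds little either, because the totals are similar.

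Then where should the boundary go? The lumen sounds natural, but by four days the ear is known to be subdivided by developing canals, and it is enclosed by epithelium. Recruited macrophages may still be gathered against its outer wall at four hours. Also, treating the cavity as an ellipsoid roughly 250 by 150 by 100 µm gives only about 2 nL. Your injection is a large fraction of that, so some inoculum could escape into neighboring tissue. Counting only the lumen risks missing much of the response, which argues for including a fixed margin.

That margin will contain resident cells, and the puncture and stretching can attract others. Since the receptor might affect wound responses too, the carrier injections are needed in both genotypes.

I would assign about forty larvae per genotype to bacteria and twenty to carrier, interleaving groups and staggering injections to keep the four-hour interval. Mount them anesthetized with the injected ear toward the objective. Collect red, green and transmitted light at roughly 2 µm steps through the whole vesicle plus a 50 µm margin, defined from anatomy. I am reasonably confident this will capture early recruitment, which you can test by comparing the infected-minus-mock difference between genotypes. Each larva's number is the count of distinct macrophage cell bodies within that volume, scored blind by stepping through the slices.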